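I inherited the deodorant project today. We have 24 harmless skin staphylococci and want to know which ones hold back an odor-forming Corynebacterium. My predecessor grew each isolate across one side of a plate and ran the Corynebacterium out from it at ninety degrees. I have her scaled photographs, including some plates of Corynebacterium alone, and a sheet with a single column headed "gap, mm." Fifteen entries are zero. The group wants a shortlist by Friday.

What does a zero actually tell me? It says that cells grew at the producer's edge, and leaves the remaining centimeters undescribed. Klebsiella pneumoniae can grow beside Streptomyces on ISP7 and still vanish farther out. I have no evidence that skin organisms do that, but checking photographs costs less than losing a good candidate.

I'll begin with the Corynebacterium-only plates, confirming that the medium and age match. If those streaks fade toward the tip, I can't separate inhibition from dwindling inoculum, and I'll have to redo the assay with even swabbing at 0.5 McFarland.

If they're uniform, I'll follow all 24 test streaks to their ends, using the spread among controls as my limit for normal growth. Each blank or sparse region gets a start and an end, measured from the producer. End minus start gives its length, and blank and sparse totals get their own columns.

Anything inhibited only at a distance stays on Friday's list, pending a fresh repeat streaked the opposite way. I won't infer potency or mechanism from that shape. I'll write "inactive on this medium" only where nothing differs from the controls.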